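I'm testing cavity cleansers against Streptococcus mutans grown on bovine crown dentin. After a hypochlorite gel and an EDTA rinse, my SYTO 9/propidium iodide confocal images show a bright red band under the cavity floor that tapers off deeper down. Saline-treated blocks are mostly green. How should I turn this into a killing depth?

Normally you would profile red/total fluorescence against saline, but that can count damaged dentin as dead cells. Hypochlorite, especially with EDTA, can produce that same tapering band without bacteria. Keep it out of block preparation, then give uninfected blocks the full gel and rinse treatment and image matching depths at identical settings. Evidence for the effect is sparse, so this check matters. Measure only bacterial signal inside tubules, ignoring rings and diffuse glow, and confirm that uninfected blocks score almost no killing. If you cannot separate the signals, call the fluorescence confounded and use culture.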